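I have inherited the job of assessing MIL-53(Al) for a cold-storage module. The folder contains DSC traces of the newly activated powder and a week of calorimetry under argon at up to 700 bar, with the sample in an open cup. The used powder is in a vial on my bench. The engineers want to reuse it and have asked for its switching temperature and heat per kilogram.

Argon can enter these pores, so I cannot assume the original traces describe this vial. Nitrogen can lastingly shift ZIF-4's transition by tens of kelvin and deactivate much of it, partly as a dense polymorph. Whether my combination behaves similarly needs checking.

I will run a wide ambient scan on the used powder, then quantify phases by diffraction on both sides of its transition. Subtracting the dense and untransformed mass fractions from one gives the active fraction. Dividing by that gives heat per active kilogram, but the engineers need the remeasured temperature and heat per total kilogram.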